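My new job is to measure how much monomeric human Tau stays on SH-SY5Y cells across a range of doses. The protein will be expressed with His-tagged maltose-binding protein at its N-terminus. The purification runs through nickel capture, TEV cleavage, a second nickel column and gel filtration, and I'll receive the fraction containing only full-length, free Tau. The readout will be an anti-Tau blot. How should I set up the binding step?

I should use this protein as supplied and run an ordinary cold binding assay.

A large partner at Tau's N-terminus matters when it is still attached as the protein meets the cells. APEX2 in that position can abolish binding to this neuroblastoma line, even though the heparin-binding repeats are far away in sequence. That is why a tag meant to stay on should start at the C-terminus. My maltose-binding protein gets cut off and separated during purification, so the cells will see only untagged Tau. Recloning would gain me nothing.

I'll chill the cells and prepare a dilution series around 200 nM in cold, serum-free medium, leaving one well without Tau. After 30 minutes at 4 °C, which keeps uptake low, I'll wash three times in the cold and lyse. Equal amounts of lysate will go on the blot beside known amounts of input, with exposures kept in the linear range. The untreated well will show the cells' own Tau, which I'll subtract.

I'm keeping the expression construct and going ahead with the dose series.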